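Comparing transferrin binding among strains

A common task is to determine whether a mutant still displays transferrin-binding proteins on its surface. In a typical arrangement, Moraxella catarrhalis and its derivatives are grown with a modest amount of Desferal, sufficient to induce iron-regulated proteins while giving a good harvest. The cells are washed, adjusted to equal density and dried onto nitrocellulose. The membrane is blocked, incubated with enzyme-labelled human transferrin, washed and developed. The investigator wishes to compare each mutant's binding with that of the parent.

Chelator concentration needs special care when growth is the evidence for receptor activity. In a feeding assay, transferrin probably gives up some iron to other uptake systems, so colonies can appear without a receptor even though the surrounding agar is bare. Such assays must be run at concentrations that prevent growth of a receptor-null mutant.

Here the signal comes from labelled protein retained by cells dried on a membrane. Nothing has to grow during detection, and released iron carries no label. Feeding through another transporter therefore cannot generate a spot, and the customary modest dose of Desferal is appropriate. Raising it would risk a poorer harvest without addressing any real ambiguity.

Proceed with the standard blot. Grow all strains under the same conditions, load equal amounts in a short dilution series, and compare intensities before the signal saturates. Include the usual specificity control, in which excess unlabelled human transferrin competes with the probe. Report the outcome as transferrin binding, since iron uptake is a separate property.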